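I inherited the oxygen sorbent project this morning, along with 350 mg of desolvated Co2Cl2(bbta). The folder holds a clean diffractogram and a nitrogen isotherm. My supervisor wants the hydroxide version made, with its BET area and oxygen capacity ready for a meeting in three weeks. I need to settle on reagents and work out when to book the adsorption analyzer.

Most people would reach for KOH, and it does have precedent. But I could end up weighing Co(OH)2 along with my framework, which would drag down both numbers I owe. Strong base probably tears some cobalt out, so a low chlorine result alone would not reassure me.

I'll use 1 M aqueous ammonia, which holds only about 4 mM hydroxide but keeps making more. At 1 mL per mg, I need 350 mL per soak. Three room-temperature soaks of 24 hours, with filtration between them, come to 1.05 L.

After that I need three days of daily water changes, or more if the water stays basic, then a methanol rinse and 12 hours at 160 °C under vacuum. The product goes into the nitrogen box, and I'll book day eight.

I shouldn't assume success, since support for this choice is slim and other groups' outcomes vary. I'll inspect the new pattern for Co(OH)2 and request chlorine and CHN analyses. Low carbon and nitrogen would suggest inorganic material or retained water.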